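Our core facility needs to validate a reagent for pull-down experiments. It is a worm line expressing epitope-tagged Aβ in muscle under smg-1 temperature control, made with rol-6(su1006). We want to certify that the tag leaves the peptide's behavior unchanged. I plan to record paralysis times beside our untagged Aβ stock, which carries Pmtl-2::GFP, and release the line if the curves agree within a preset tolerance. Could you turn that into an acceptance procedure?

A paralysis curve arises as warming inactivates SMG-1, Aβ accumulates in muscle, and an observer judges when each animal stops moving. Its timing reflects the whole strain, including the marker. Rollers, although visibly uncoordinated, reach that endpoint later than intestinal GFP worms carrying the same construct. Your comparison could therefore reject a harmless tag, or pass one whose effect cancels the Roller delay.

1. Replace the standard with an untagged wild-type Aβ Roller in the same smg-1 background. This is the decisive change. A fixed time allowance won't do, because the delay is known from few strains and its size is uncertain.
2. Warm synchronized L3 larvae from 16°C to 25°C. Count every two hours, using a pilot to choose a start between 12 and 18 hours.
3. Complete at least three runs, each with three populations totaling over 100 worms per strain.
4. Apply your tolerance to the within-run difference in time to 50% paralysis, tagged Roller minus untagged Roller.
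5. Confirm comparable Aβ levels at about 24 hours by whole-lane immunoblot signal, normalized to loading.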